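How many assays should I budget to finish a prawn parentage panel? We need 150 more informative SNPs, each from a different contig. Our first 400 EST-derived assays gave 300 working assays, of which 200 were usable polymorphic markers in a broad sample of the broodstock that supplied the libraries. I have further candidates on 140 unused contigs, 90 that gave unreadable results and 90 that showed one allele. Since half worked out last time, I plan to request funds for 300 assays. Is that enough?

Probably not, because your three pools are unlikely to pay off equally.

An unreadable assay usually points to a local obstacle, such as an intron or a variant beneath an oligo. A different site on that contig is about as promising as one on an unused contig. Finding only one allele undermines the alignment itself, since the same faulty reads or rare haplotype can generate several predictions. Expect only about two-thirds of your normal yield there.

1. Label every tested contig as failed, monomorphic, polymorphic or probably paralogous. Set aside suspected paralogues, using observed heterozygosity above about 0.9 as the warning sign.
2. Calculate baseline yield as assay success times the polymorphic share of working assays. Yours is 300/400 × 200/300 = 0.5.
3. Allocate the 140 unused and 90 failed contigs first, with equal standing, and keep new oligos off the failed positions. These 230 assays should deliver about 115 markers.
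4. Add monomorphic contigs last, regardless of design score, allowing three assays per marker. Another 70 assays would add about 23 markers, so your proposed 300 would deliver roughly 138. Even using all 90 brings you to only about 145.
5. Within each pool, prefer sites with more than two minor-allele reads, ideally from different prawns, and apply this to favourite genes too. The cutoff is unproven and favours common alleles, although those suit parentage work.
6. Find more contigs before fixing the budget. About 70 additional unused ones of comparable quality would let 300 assays reach 150 markers on average. Add a margin, because you would fall short about half the time.
7. Run a pilot, calculate both component rates per pool with binomial confidence intervals, and revise the request.

The pilot matters because these ratios rest on little evidence. If your species has very dense polymorphism or short exons, failed contigs may do worse than forecast.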